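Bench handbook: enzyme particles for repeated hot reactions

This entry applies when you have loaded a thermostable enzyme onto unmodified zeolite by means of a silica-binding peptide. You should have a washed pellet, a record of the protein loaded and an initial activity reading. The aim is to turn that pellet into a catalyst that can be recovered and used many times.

1. Rotate each 5 mg pellet in 100 µL of 10% glutaraldehyde for 1.5 hours at 4 °C, then wash. Zeolite lacks amines, so proteins must link to one another, and a cautious 0.5% can leave about half free to leach.
2. Challenge treated and untreated samples with 1 M betaine, pH 6, because buffer cannot dislodge the peptide. Only the untreated sample should release activity.
3. If material allows, titrate from 0.5% to 10%, since the optimum is unproven. Keep the lowest dose that prevents release and preserves activity.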